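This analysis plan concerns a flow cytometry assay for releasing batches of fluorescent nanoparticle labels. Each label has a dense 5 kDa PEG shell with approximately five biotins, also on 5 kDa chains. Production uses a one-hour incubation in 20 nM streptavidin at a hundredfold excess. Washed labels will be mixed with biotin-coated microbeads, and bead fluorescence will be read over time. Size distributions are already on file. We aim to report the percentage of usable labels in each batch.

We will first make a reference with 3 kDa background PEG, so that its 5 kDa biotin tethers protrude. A production batch cannot define full loading, because its level brush conceals biotin. Association can slow to about 10²–10³ M⁻¹s⁻¹, so batches could agree closely with each other while all being mostly empty.

Both coatings will be loaded at 20, 200 and 2,000 nM. The reference will be accepted only once its activity stops rising with concentration.

For each washed sample, we will fit the initial slope of bead fluorescence, matching label concentration and brightness and subtracting the slope for blocked beads. We will confirm that uptake is well below the transport limit, which would otherwise conceal differences.

Mean protein count will be calculated as m = N × (slope/reference slope), where saturated loading N is at most five. The usable percentage is 100 × [1 − exp(−m)]. If production batches fall well short, production will adopt the shorter background.

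These estimates assume that uptake is linear in protein count, and the slow kinetics rest on limited evidence from gold. Longer loading incubations will test whether our sites are slow or permanently inaccessible.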